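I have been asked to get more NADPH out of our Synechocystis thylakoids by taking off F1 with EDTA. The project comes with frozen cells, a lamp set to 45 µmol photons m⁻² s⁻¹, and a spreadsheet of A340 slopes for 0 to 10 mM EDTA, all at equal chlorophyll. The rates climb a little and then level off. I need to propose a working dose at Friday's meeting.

My first instinct is to pick the start of the plateau, but what else does EDTA remove? Phycobilisomes come off too. Under this dim lamp, lost light capture cancels much of the gain from relieving proton backpressure, so the curve can flatten before uncoupling is complete. Matching chlorophyll hides this because phycobilisomes contain none. I should expect about a third more NADPH from stripping alone, and roughly double the original rate if I put the antennae back.

So I need purified phycobilisomes first. Working in 0.8 M potassium phosphate, pH 7.0, at 20 °C, I will treat lysate with 2% Triton X-100 for 30 minutes, clarify it, and run a 0.25–2 M sucrose step gradient (150,000 × g, 16 hours). I want the blue band between 0.75 and 1.0 M. In mg/mL, phycocyanin is (A615 − 0.474 × A652)/5.34 and allophycocyanin is (A652 − 0.208 × A615)/5.09.

Next I will suspend membranes at 20 µg chlorophyll/mL in 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. They get 10 mM EDTA for an hour at 4 °C, six 30-second sonications on ice at 50% duty, and two washes (150,000 × g, one hour), with 10 mM MgCl₂ replacing EDTA thereafter.

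The decisive step is reconstituting both stripped and control membranes. Each milliliter gets 5 µg chlorophyll and phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin. After 20 dark minutes at room temperature, I will pellet the membranes.

I will follow A340 against a dark control at 30 °C, using 5 µg chlorophyll/mL, 10 µM ferredoxin (20 µM inhibits), 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺, and raise the antenna dose until rates stop rising.

My benchmark is reconstituted, unstripped membranes with 2 mM ADP, with and without 5 µM FCCP. A good dose approaches the FCCP rate. A shortfall suggests residual F1 or damage, so I will blot for F1 and phycobiliproteins. These expectations rest on one strain at one intensity, and I should also try less EDTA with reconstitution.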